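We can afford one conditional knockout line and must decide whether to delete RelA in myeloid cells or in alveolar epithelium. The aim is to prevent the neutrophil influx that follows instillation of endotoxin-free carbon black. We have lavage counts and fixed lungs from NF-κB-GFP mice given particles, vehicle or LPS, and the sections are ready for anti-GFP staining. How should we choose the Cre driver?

First purify type II cells and macrophages from exposed and vehicle mice, and compare Cxcl1, Cxcl5, Tnf and Nfkbia by qPCR. This follows from how the signals arise. Activation produces transcripts, but staining also needs enough GFP to exceed background. LPS clears that threshold, whereas mild sterile particles can inflame a lung with every cell type unstained, probably because too little GFP accumulates. Blank sections therefore cannot eliminate either driver. Choose the population in which several targets rise reproducibly, regardless of GFP, and let the knockout test whether it initiates inflammation.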